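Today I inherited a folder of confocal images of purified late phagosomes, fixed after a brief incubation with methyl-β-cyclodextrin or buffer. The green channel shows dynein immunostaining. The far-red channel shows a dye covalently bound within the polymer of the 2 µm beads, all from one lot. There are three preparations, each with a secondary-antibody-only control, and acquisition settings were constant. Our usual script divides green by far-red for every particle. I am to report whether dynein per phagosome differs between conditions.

The reference dye is chemically attached to the inside of the bead. Cyclodextrin acts on the surrounding membrane and cannot carry that dye away, so far-red fluorescence represents one bead equally well in both conditions.

I would worry if that channel showed Rab7 or flotillin. Pulling cholesterol from isolated late phagosomes can take away roughly half of each, while dynein stays on and loses some of its clustering. Since a normalized value is target retention divided by reference retention, dynein would seem to double. Here reference retention is one, and the ratio follows dynein itself. I can use the script as written.

1. I will have the filenames coded so that I select particles without knowing their treatment.

2. I will take at least 20 single-bead phagosomes per condition from each preparation, keeping those focused at the equator and excluding clumps and saturated images.

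3. I will subtract background in both channels, using the secondary-only samples to estimate nonspecific green signal.

4. I will run the script to divide mean green intensity around each rim by that bead's far-red intensity.

5. After decoding, I will average the ratios within each condition and preparation, then divide each treated average by its own buffer control.

6. I will report those three values and their spread, treating preparations as the replicates. Values near one will mean no detectable change, and a consistent shift will mean more or less dynein staining per phagosome.

Reports on motor retention are mixed, so I will let these images show whether dynein stays in our hands. My conclusion will cover amount only, because a phagosome can keep all its motors and still stop moving. Amount is what I was asked for, and the ordinary ratio answers it.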